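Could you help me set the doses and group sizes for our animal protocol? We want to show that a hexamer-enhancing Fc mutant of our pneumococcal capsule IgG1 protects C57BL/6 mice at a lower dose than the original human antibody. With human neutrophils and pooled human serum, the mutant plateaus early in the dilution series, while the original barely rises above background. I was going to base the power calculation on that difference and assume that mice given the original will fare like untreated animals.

Hold the power calculation until you have curves in C57BL/6 serum. Your effect size comes from human complement, and a wild-type IgG1 that looks nearly inactive there can drive uptake in mouse serum and protect mice. A gap of tens of times could become only a few times in animals, leaving your groups too small.

1. Confirm equal binding, then titrate both antibodies twofold from about 8 µg/mL.
2. Run them in 2.5% C57BL/6 serum and, in parallel, 2.5% pooled human serum depleted of IgG and IgM. That little mouse serum can support uptake by human neutrophils. Raise it only if a positive control barely exceeds background.
3. For each serum, include no antibody, an irrelevant IgG1, and both antibodies in serum heated at 56°C for 30 minutes. Heating should abolish complement-dependent uptake.
4. Opsonize the fluorescent challenge strain for 20 minutes at 37°C. Add one neutrophil per ten bacteria, shake for 30 minutes, and fix. Confirm internalization by confocal microscopy.
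5. Within each serum, divide the parent concentration by the mutant concentration giving equal mean neutrophil fluorescence. Report a lower bound if the parent never reaches that level. Keep raw values, since normalizing to the parent hides its change between sera.
6. If the advantage shrinks in mouse serum, power the study for a smaller effect. Keep the human curves for judging clinical promise, and confirm them in 5% normal human serum.
7. Give the parent at the mutant's dose and at about three times that dose, with an irrelevant IgG1 as the negative control. Measure bacteremia and survival, because 24-hour lung counts may not separate variants. Analyze the sexes separately, since males may be less well protected.

The mutant may well still win at equal doses. The evidence for this species effect is narrow, and mouse serum is not a validated predictor of protective dose, so use a small pilot to settle the final doses and numbers.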